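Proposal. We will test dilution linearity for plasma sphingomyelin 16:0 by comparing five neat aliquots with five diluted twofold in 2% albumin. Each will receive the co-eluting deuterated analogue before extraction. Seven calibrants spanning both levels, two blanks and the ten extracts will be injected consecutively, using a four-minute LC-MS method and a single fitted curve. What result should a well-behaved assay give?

Review. I paused at the reliance on one calibration of a ratio, since dividing by a reference misleads if its relation to the signal changes along the way. Over several days, sphingolipid slopes can move despite an exact deuterated standard. Late samples then read too high or too low, which is why long studies need a curve per plate.

That problem needs time to develop between calibrants and samples. Your nineteen injections will take 76 minutes, so every extract already sits beside a fresh curve. Expect the diluted aliquots to read half the neat concentration, within ordinary replicate scatter, and proceed with the single calibration as proposed.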